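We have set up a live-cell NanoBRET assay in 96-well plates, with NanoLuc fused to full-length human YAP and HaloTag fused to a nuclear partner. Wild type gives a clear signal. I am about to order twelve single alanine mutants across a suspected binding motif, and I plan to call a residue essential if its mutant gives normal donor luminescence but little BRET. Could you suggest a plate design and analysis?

Expand the order to 26 constructs, because your rule could label a dispensable residue essential. A substitution can raise inhibitory phosphorylation elsewhere in a protein. In YAP, phosphorylated S127 promotes 14-3-3 binding and retention in the cytoplasm, away from your partner. Such a mutant could glow normally and give little BRET with its binding surface intact. Evidence for this kind of indirect loss is limited, so let your own panel show whether it occurs.

1. Verify the numbering of S127 in your isoform. Order wild type, S127A, and all twelve substitutions on each of those two backgrounds. This pairing is the most valuable part of the design.

2. Put each single beside its double, with both reference constructs on every plate. Include wells without acceptor ligand. Keep donor and acceptor expression comparable, and seed evenly because cell density changes YAP phosphorylation.

3. Calculate BRET as acceptor emission divided by donor emission, minus the same ratio without ligand.

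4. Express each single relative to wild type and each double relative to S127A. Using wild type for both could make a general gain in binding look like rescue.

5. Precipitate YAP from matched cultures and measure phospho-S127 per total precipitated YAP, using S127A to check antibody specificity. The plate reader cannot supply this information. YAP has other regulatory sites, so follow up any whose phosphorylation climbs as BRET drops.

6. Read the measurements together. A weak single with extra phosphorylation and a restored double points to regulation. Incomplete restoration may mean both regulation and contact. A mutant that stays weak on both backgrounds is a contact candidate, pending a folding check.

7. Confirm candidates by co-precipitation, since BRET also depends on tag geometry, and test a second partner for selectivity. Measure target gene expression separately, because restored binding does not guarantee restored signalling.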